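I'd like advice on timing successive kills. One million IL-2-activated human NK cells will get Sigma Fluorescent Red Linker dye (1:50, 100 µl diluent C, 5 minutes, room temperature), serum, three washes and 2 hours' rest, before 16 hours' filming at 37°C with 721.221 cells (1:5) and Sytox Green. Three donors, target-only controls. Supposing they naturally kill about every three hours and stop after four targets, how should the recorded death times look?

The red linker dye, PKH26, inserts into membrane lipids and marks the NK cells throughout the film. Sytox Green enters a target only once its membrane fails, so each recorded death follows the lethal hit by minutes to an hour or sometimes more. That lag shifts and scatters the times, but largely cancels from the average interval between kills.

The step most worth weighing is the labelling, since 1:50 from the usual 1 mM stock gives about 20 µM, which is at the high end. To alter your timings, it would have to leave the NK cells impaired for hours. Staining lasts only five minutes, serum and three washes remove free dye, and the cells have two hours to recover. With ordinary low-light imaging, I would expect their killing rhythm to be preserved.

On your supposition, each active NK cell should therefore produce about four green targets, spaced roughly three hours apart. If the first kill takes a full cycle, deaths will fall near 3, 6, 9 and 12 hours, plus the Sytox lag, and an immediate first contact would bring the series forward. Sixteen hours should usually capture all four, followed by a plateau.

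Individual cells will be out of step, so pooled deaths will form a smooth rise that levels off. Measure intervals along each NK cell's track, use the target-only wells to gauge spontaneous death, and summarise each donor separately.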